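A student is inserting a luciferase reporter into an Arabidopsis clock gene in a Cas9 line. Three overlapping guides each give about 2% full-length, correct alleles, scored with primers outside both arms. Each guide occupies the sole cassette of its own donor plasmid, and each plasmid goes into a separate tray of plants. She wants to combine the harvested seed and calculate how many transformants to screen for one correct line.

Using several guides can lower precise yield when their cassettes act together in one cell at an already efficient target. Evidence for that effect is sparse and mixed, so anyone stacking cassettes should check against a single-cassette control. Here, each tray receives just one plasmid. Mixing the seed afterward cannot bring different guides into the same cell, and the ordinary sampling calculation applies.

Let wᵢ be the share of transformants from plasmid i, and pᵢ its precise rate. A randomly chosen transformant is correct with probability p = w₁p₁ + w₂p₂ + w₃p₃. The shares sum to one and every rate is about 0.02, so p is about 0.02 regardless of the mixture. These rates already describe complete alleles and need no discount for one-sided repair.

Among n independent transformants, the chance of finding none is (1 − p)ⁿ. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), or approximately 3/p.

She can combine the seed and screen about 150 transformants with her existing assay, keeping spare seed because p is an estimate.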